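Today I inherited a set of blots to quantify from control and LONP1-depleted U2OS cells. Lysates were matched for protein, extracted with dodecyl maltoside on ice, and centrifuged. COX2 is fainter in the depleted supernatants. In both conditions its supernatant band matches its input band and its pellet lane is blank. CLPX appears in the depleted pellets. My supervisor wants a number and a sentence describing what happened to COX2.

This looks like a straightforward fall in abundance, but let me check whether the extraction could mislead me. With a membrane protein in gentle detergent, trouble arises when extra signal lands in the pellet and gets called aggregate. Some of it may be easily dispersed, and I would then need extracts spun with and without prior sonication to interpret it.

Here there is no pelleted COX2 to interpret. The supernatant accounts for the input, so I have no sign of material lost during washing either. CLPX shows that pellets were recovered and loaded. Sonication would have no detectable COX2 to release, so I'll use the existing blots.

I'll measure unsaturated input bands, subtract background, normalize to the total protein stain, and divide depleted by control within each replicate. That ratio, with its spread, is the number to report. The fractionation can sit beside it.

My sentence will say that COX2 abundance falls after LONP1 depletion and that the remaining protein is detergent-soluble. These blots cannot tell me whether synthesis slowed or degradation increased.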